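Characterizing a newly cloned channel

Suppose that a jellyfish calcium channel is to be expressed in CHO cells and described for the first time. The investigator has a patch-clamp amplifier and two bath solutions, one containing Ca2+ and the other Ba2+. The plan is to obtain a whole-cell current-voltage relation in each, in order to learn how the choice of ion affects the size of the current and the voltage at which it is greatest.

A current-voltage protocol assumes that the cell is in the same condition at the start of every sweep. Confirming this in one ion does not confirm it in another. The CaV2 channel of Trichoplax, expressed in HEK-293T cells, responds reproducibly in Ca2+ but gives progressively smaller peaks in Ba2+, which deforms the curve. The obvious measures, resting for 60 s and using a Ba2+-only bath, leave the decline in place.

For that channel, a 50 ms prepulse to -200 mV before each test step abolishes the decline. This holds in 20 mM Ba2+ with rat CaVβ1b and CaVα2δ1, no bath Mg2+ and 0.5 mM internal EDTA. Whether it extends to a jellyfish channel in CHO cells is not established, so it should be checked before it is adopted.

Begin by holding at -100 mV and delivering an identical step, for example to +10 mV, with 30 s rests. Do this in each ion and chart peak amplitude by pulse number. The quantity of interest is the change between pulses, as distinct from the usual sag of current within one.

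If the Ba2+ peaks diminish, repeat the series with the prepulse inserted immediately before every step, leaving the holding potential unchanged. Commit just a few cells to begin with, because so negative a voltage can damage seals. Then compare the two charts, looking for a level series. Success need not mean a large current. With Trichoplax CaV2, the prepulse gives a sustained Ba2+ response some one and a half times that in Ca2+, well short of the roughly fourfold response at the start of an unmodified series.

The charts settle the choice of protocol. Where both ions already give stable peaks, record conventional curves. Where Ba2+ peaks diminish and the prepulse removes the trend, use it throughout in both ions and state it with every Ba2+/Ca2+ ratio.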